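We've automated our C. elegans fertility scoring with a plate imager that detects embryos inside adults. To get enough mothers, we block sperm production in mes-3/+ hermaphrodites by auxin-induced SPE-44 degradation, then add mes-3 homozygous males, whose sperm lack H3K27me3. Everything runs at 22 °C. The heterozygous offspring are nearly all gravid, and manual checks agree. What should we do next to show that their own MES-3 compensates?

First establish that your cross can produce sterility. The phenotype reportedly requires mes-3/+; fem-2(ts) mothers, and with those even heterozygous offspring are mostly sterile. Blocking selfing with auxin may lose that sensitization.

Image a positive control beside your design. Use mes-3(bn35)/hT2-GFP; fem-2(b245ts) mothers, feminized by shifting their parents to 24 °C as L4s. Mate them to homozygous or heterozygous males from that stock, keeping fathers and offspring at 15 °C. Because the requirement is thinly documented, next vary feminization and rearing temperature separately, with maternal temperatures matched. Consider compensation only afterward.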